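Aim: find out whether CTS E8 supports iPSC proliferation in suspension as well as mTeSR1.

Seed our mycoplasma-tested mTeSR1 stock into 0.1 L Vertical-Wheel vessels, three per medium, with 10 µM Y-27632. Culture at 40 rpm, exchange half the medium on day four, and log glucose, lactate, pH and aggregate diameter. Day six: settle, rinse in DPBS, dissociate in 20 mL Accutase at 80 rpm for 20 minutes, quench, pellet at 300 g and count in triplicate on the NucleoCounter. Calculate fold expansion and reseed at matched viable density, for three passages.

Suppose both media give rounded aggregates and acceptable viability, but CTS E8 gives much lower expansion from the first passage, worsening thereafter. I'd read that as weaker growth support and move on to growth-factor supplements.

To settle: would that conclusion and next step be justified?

Fold expansion here is the number of cells grown multiplied by the fraction surviving harvest, so we should examine both. Glucose depletion and acidification could limit growth, but the logs would reveal them, and diameters would flag aggregates large enough to lack oxygen. The abrupt switch from mTeSR1 could explain a poor first passage, although adaptation should then bring improvement.

Feeding is less comfortable. Native FGF2 has a half-life of very roughly eight to twenty-four hours at 37 °C, leaving a few percent at most by day four, and a half exchange restores only half the starting dose. The albumin in mTeSR1 can protect proteins, whereas E8 has none. Unless its growth factor is stabilised, E8 could spend much longer undersupplied, and a supplement might simply compensate for infrequent feeding.

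Then we reach harvest. Doubling the speed raises power input roughly four to eight times, and we put that into a fifth of the volume. Partial wheel immersion makes the estimate crude, but twenty minutes in enzyme under those conditions is much harsher than culture. Aggregates grown without albumin may come apart sooner, exposing single cells for longer, and quenching in E8 would offer little protection during pelleting. Cells that rupture or remain in the supernatant never reach the NucleoCounter, so viability can look acceptable. Identical tenfold growth with 90% versus 30% recovery would read as ninefold versus threefold. Reseeding injured cells could then worsen each passage, even with rounded aggregates. Diameters cannot settle this without aggregate numbers.

I am fairly confident that the conclusion would be premature, though unsure which loss would dominate. Before trying supplements, we should count nuclei from a well-mixed, directly lysed aggregate sample just before harvest and compare that with the recovered yield. We should also add a daily-fed arm for both media. If E8 still trails before the first dissociation despite daily feeding, weaker growth support becomes a reasonable reading and supplements are worth testing.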